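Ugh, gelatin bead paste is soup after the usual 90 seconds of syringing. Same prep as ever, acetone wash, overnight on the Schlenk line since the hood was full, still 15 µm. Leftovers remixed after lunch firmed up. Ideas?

It's probably the Schlenk line. High vacuum can slow the beads' wetting even without heat, so much of your syringing happens before they're hydrated enough to stick together. Since the leftovers firmed up, the batch is probably fine.

1. Rest a portion in its liquid for an hour, then repeat the 90 second mix beside an unrested portion, with equal trapped air. Normal thickening only after resting would confirm slow hydration.
2. If both stay runny, check that your liquid is at its usual temperature, since warmth delays firming.
3. If the powder still floats or resists wetting after soaking, suspect residual oil or grease. Rewash with fresh acetone and air dry.

To use it today, soak for that hour before mixing. Don't add extra powder, or it will end up too stiff. Next time, air dry somewhere ventilated for 24 hours at about 25 °C and 25% humidity.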